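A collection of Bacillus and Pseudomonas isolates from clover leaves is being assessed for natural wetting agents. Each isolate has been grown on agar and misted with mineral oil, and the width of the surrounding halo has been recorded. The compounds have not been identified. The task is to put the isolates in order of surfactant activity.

Start with what sets the edge of a halo. It is the farthest point at which enough surfactant has arrived to alter the oil droplets. Its position depends on how much is made, how potent it is, and how readily it travels.

If all isolates made the same compound, mobility would be shared and width would be a fair guide. These isolates may make different compounds, so a narrow halo could mean either weak activity or poor movement. Repeating the measurement preserves that ambiguity. Resolving it requires a reading that involves no journey across agar, and a drop of colony extract provides one, because surfactant makes water spread on a waxy surface. The procedure follows from this.

1. Spot 5 µL of each culture on two plates of 1.5% tryptic soy agar, using at least three independent cultures. Grow both sets equally long at a suitable temperature.
2. Mist one set, photograph immediately, and measure from colony edge to halo edge.
3. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds. Match optical densities if colony sizes differ.
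4. Place 20 µL on flat Parafilm and photograph after one minute. Include water, 1% SDS and a nonproducer extract.
5. Convert diameters to relative spreading, (sample − water) / (SDS − water). Separate extracts that plateau with twofold dilutions.
6. Rank by each assay, treating differences within replicate error as ties, and plot spreading against halo width.

Agreement supports one ranking. Strong spreading with a narrow halo suggests retained surfactant, while the reverse suggests loss into the agar or a dilute extract. Retest such isolates and report both values. Only two negative assays justify calling an isolate inactive.

These scoring rules are sensible but unvalidated, and the frequency of misranking is unknown, which is why every isolate gets both tests. Neither gives a concentration, and water may recover very hydrophobic compounds incompletely.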